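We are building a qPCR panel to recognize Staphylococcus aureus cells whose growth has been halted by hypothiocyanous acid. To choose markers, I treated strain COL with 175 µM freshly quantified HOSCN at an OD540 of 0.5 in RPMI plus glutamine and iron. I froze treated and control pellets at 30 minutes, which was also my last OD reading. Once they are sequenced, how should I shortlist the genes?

Your pellets came from RPMI, where 175 µM is unlikely to have halted growth. That dose suits LB. One might expect broth to soak up the oxidant, but COL pauses for roughly one to two hours in LB at 135–250 µM and hardly slows in supplemented RPMI even at 250 µM. Your cells may have changed transcription, but you cannot call those changes markers of arrest.

Keep the pellets frozen while you check, since this difference is unexplained and supported only by limited growth data in COL. Add 250 µM from a single fresh batch to cultures in both media at your usual density, with matched buffer controls, and follow them for four hours. If only LB stalls, move marker discovery there. If neither does, examine the stock.

Next, titrate 0, 95, 135, 175 and 250 µM in three independent LB cultures. Harvest at 30 minutes from a dose that is still holding growth back, verifying undiminished viable counts and merA induction. Shortlist strongly and consistently induced genes, then use your RPMI pellets to flag those that also respond to exposure without arrest.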